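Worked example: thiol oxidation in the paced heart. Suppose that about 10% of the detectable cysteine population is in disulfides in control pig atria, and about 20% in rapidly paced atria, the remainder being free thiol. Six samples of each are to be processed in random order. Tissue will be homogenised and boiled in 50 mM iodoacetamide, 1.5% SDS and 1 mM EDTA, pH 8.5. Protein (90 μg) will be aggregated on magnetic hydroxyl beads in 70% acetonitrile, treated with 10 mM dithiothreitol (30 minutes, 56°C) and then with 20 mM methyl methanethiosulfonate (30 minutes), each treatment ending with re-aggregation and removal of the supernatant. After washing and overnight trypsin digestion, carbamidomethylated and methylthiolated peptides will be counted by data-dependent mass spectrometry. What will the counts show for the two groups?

Iodoacetamide caps the originally free thiols, making them carbamidomethylated. Dithiothreitol then opens the disulfides, and methyl methanethiosulfonate (MMTS) methylthiolates those cysteines. The methylthiolated share should therefore track oxidation, at about one in ten for controls and one in five after pacing.

Could the repeated bead treatments distort this? They would have to switch a cysteine's label or selectively lose one class. Free thiols are capped at the outset, with a large excess of reagent in hot SDS and EDTA, so very few remain to oxidise on the beads. Reagent carry-over is also small. If roughly 5% of the liquid remains at each exchange, at most about 2.5 mM iodoacetamide meets 10 mM dithiothreitol and is quenched. About 0.5 mM dithiothreitol then meets 20 mM MMTS, leaving ample labelling reagent. No later reduction strips off the methylthio groups. These small reagents readily reach denatured protein on beads, and aggregation captures whole proteins with little regard to their cysteine caps. Any modest losses are shared by both randomly processed groups and would not erase a twofold difference.

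The straightforward expectation holds. Peptide counting is only semiquantitative, but roughly 10% of cysteine-peptide identifications should be methylthiolated in controls and roughly 20% in paced atria, with the rest carbamidomethylated. That corresponds to oxidised-to-reduced ratios near 1:9 and 1:4, with pacing about doubling the oxidised fraction.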